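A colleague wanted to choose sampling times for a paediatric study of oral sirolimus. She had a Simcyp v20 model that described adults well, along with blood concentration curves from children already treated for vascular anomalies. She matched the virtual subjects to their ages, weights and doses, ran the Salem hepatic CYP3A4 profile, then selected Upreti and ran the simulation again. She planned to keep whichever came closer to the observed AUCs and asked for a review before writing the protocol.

These curves arise after the drug has passed through two organs containing CYP3A4. Oral AUC = dose × fa × Fg × Fh / CL, where the fractions are those absorbed, escaping the gut and escaping the liver, and CL is systemic clearance. When the gut removes most of a dose, exposure varies almost inversely with its activity.

Her switch changed both organs. In v20, Salem (profile 1) brings a gut curve that starts below adult levels, while Upreti (profile 2) brings no intestinal ontogeny. Too little gut activity can inflate exposure as much as about twofold and discredit a reasonable liver function. She should redo the comparison as follows.

1. Select each hepatic profile and record the intestinal CYP3A4 settings that appear.
2. Run both liver profiles with the same gut curve entered explicitly. This is the essential correction.
3. Do this for maturing, flat and Upreti gut curves, making six runs. For the last curve, copy the hepatic Upreti parameters into the intestinal ontogeny. Keep CYP3A5 ontogeny fixed.
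4. Export abundance in both organs, Fg and clearance by age. Confirm that more enzyme lowers AUC.
5. Calculate FE = predicted/observed for AUC, Cmax and trough. If sampling is sparse, take predicted Cmax at the observed peak time. Bias is 10^mean(log10 FE). Absolute average fold error is 10^mean(|log10 FE|), which is acceptable up to 2 and good up to 1.25.
6. Regress FE on age, and prefer low error with a slope near zero. If the better liver profile depends on the gut curve, report that these data cannot identify hepatic maturation.

Upreti in both organs is worth testing, but its support is thin and comes from tacrolimus, and laboratories disagree. She should check it against her own curves, especially the troughs, which it may underpredict. A good fit would not establish the biology.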